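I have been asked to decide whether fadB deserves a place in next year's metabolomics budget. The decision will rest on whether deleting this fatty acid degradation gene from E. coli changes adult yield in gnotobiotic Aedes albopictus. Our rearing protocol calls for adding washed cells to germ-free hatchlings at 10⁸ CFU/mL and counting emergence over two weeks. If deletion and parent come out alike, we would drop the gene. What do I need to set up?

Most people would run the protocol once and trust a tie. But in Aedes aegypti, ΔfadE and ΔfadH match their parent at that dose and yield fewer adults from small inocula, even when colonising normally. My own view is that all those added cells supply the missing metabolites. The same could happen with fadB in albopictus.

I will therefore also compare both strains at about 10³ CFU/mL, plating the inocula and counting bacteria in water and larvae. I will drop fadB only if the low-dose confidence interval also rules out a worthwhile difference in yield.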